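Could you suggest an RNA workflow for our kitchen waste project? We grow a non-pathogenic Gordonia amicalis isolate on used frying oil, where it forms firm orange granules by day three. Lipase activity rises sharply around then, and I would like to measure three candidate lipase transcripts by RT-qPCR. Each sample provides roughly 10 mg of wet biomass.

Those firm granules are fat-grown aggregates of waxy cells, which need washing and then heavy enzymatic digestion. Rinse with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl, and drain completely. The decisive step is an hour at 37 °C in 100 µL of detergent-free lysozyme at 40 mg/mL. Continue with a silica column kit, starting from its lysis buffer, and treat with DNase. Expect intact RNA almost every time, but confirm on a gel. Steel beads, or TRIzol after the digestion, would leave most samples unusable.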